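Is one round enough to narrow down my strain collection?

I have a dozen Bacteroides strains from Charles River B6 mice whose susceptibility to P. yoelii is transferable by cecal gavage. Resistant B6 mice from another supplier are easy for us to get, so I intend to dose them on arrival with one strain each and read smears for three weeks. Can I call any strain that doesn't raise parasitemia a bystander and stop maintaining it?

No, you could lose real hits. B. fragilis can fail in untreated other-vendor mice yet raise parasitemia in susceptible-colony mice made resistant with vancomycin.

Screen in your Charles River animals first. Give two weeks of vancomycin water (0.25 g/L, changed weekly), check that Bacteroides are depleted, and stop the drug. Then gavage one strain daily for eight days before challenge. Run untreated and vancomycin-only controls from that colony, making sure that the latter remain resistant. Pursue whichever strains bring susceptibility back, regardless of how they perform in the other supplier's mice.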